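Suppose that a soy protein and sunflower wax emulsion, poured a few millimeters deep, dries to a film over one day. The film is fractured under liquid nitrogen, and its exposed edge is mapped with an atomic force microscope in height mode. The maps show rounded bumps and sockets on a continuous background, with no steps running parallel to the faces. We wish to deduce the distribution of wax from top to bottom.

Let w(z) be the wax fraction at depth z. A dispersed film has roughly constant w when averaged over many droplets.

First consider how w arises. An isolated droplet rises at v = 2Δρgr²/(9η), where Δρ is the density difference, g is gravitational acceleration, r is the radius and η is the viscosity. Taking 50 kg/m³, 1 µm and 10 mPa·s gives about a millimeter per day, so there is time for redistribution. Buoyancy is an incomplete guide, however, because wax can also accumulate underneath. We must allow three terms:

Total wax = top wax + interior wax + bottom wax.

Now consider the signal. A height map, much like SEM of a metal-coated fracture, records where the crack traveled. Globules deflect the crack, suggesting that the interior term exceeds zero. A boundary between layers need not deflect it, so the other two terms remain unknown. We need a signal that follows composition, which leads to this procedure.

1. Label the wax with Sudan III before emulsifying, and keep the casting conditions unchanged.
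2. Stand some emulsion at the drying temperature for the full drying period or longer. Colored cream shows that the wax can migrate.
3. View film cross-sections by differential interference contrast at about 200×, using a lipid-free film to discount edge effects. Color now traces w(z) qualitatively, making this the essential measurement.
4. Check the two boundary terms independently by SEM of each face at 1000–2500×, seeking crusts or irregular coatings across several fields.
5. Compare gloss, contact angle and water vapor permeability with the lipid-free film. These also depend on roughness and lipid chemistry, so they cannot determine w.

Edge bands with interior globules imply partial stratification. Color throughout, with concordant surfaces, implies dispersion. This argument shows only that layers can be missed. Direct evidence is sparse, and your own sections must establish whether they exist.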